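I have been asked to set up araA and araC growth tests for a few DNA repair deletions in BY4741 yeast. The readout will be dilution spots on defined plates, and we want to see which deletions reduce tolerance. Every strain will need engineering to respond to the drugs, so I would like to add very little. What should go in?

I'll integrate human adenosine kinase and deoxycytidine kinase. In W303 on thiamine-free defined medium they sensitise through native uptake, so borrowing hENT1 from labelling strains could waste a gene.

Since BY4741 is another background, I'll spot threefold dilutions of unmodified cells, the kinase parent and its Pol δ proofreading mutant on that medium, suitably supplemented, with DMSO or about 10–400 μM of each drug for five days. If nothing separates mutant from parent, I'll confirm kinase expression, then try hENT1 and retest. If a dose does, I'll test the deletions there and one step higher.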